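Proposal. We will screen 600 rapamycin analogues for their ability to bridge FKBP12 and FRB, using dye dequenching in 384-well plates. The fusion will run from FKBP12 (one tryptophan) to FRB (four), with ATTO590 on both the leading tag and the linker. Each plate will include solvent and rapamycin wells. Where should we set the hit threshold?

Review. Any threshold must fit between two controls whose separation comes solely from reversible quenching. Dimming that is common to both cannot widen that window.

Your linker dye narrows it, possibly because dye pairs stay quenched after bridging, and your terminal dye lies beside the domain with fewer tryptophans. Analogues giving partial responses could therefore be indistinguishable from solvent and be discarded, wherever you draw the line.

Settle the sensor first. Use one N-terminal dye, starting with ATTO520, and follow it with about eight flexible residues and the tryptophan-rich FRB. Attach FKBP12 through fifteen or so unlabelled residues. Run a control plate with this version, anticipating about 1.5-fold brightening with 1 µM rapamycin. Then set the threshold three standard deviations above the solvent mean, provided that the rapamycin wells comfortably clear it.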